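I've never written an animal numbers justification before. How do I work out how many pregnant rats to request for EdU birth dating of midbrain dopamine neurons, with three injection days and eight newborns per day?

I'd request about 15 pregnant rats, treating the litter as the experimental unit because littermates share one injection.

1. Take your eight newborns per injection day from four litters, using one male and one female from each.
2. Multiply four litters by three days to get 12 successful pregnancies.
3. Allow about 20% for failed pregnancies, litter loss or poor labeling: 12 divided by 0.8 gives 15. Substitute your facility's rate if available.
4. Declare all offspring, up to about 180 at 12 per litter, and explain what happens to those beyond your 24.

Three or four litters per day is customary for descriptive mapping, while testing differences needs a power calculation based on litters. Specify a single EdU injection of 10 to 25 mg/kg, which should label clearly with near normal litter sizes. Higher doses can reduce survival to birth. The exact threshold is uncertain, so check your first litters against colony records before ordering the remaining dams.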